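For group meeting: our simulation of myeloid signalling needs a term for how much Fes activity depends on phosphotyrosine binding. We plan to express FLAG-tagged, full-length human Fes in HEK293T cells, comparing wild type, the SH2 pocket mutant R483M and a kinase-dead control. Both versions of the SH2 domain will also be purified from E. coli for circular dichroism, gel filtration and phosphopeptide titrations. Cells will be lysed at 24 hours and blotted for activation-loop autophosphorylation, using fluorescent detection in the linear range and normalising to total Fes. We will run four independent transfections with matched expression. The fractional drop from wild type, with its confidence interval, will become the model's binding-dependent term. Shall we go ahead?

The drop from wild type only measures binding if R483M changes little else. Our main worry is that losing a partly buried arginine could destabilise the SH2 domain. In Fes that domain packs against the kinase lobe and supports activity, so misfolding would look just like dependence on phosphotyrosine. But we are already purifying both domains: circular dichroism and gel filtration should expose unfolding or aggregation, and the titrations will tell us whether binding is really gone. That leaves the domain's second job untested, since it could fold normally and still fit poorly against the kinase. What would separate a pure binding defect from that? With no peptide present there is no binding to lose, so a clean mutant should resemble wild type everywhere outside the pocket. Any difference at the kinase-facing surface would have to come from the substitution itself. This is only a possibility, but our model would book its entire effect as phosphotyrosine dependence.

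We therefore need a comparison that resolves individual residues before we go ahead with the parameter. We should list the contact residues from the active structure, prepare both domains with ¹⁵N, and overlay their ligand-free HSQC spectra at matched pH, salt, temperature and concentration, obtaining assignments if necessary. If those residues stay put, the cellular drop becomes a defensible estimate. If they shift or vanish, the mutant may be confounded, and we should report that activity needs an intact pocket without entering the drop as the binding-dependent term.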